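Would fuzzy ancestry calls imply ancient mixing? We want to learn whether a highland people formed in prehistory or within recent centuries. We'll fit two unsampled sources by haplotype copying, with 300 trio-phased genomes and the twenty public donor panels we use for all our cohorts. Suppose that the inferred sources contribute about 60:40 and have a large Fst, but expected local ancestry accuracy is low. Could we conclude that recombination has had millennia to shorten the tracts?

Best answer: Phasing error is the first thing many would blame, but trios largely dispose of it.

Your argument assumes that very different things must be easy to tell apart. When they're recognised only through third parties, that holds only so far as those parties are closer to one than to the other.

Your third parties are the public panels. If each is about equally related to both sources, even long, recent tracts may be called poorly, and you would mistake a gap in sampling for antiquity.

So no, not yet. Across real populations, high source Fst gives almost no assurance of high expected accuracy, probably for that reason. Rst is more informative, though far from decisive. To get it, take each panel's Fst to the two reconstructed sources, square the difference, divide by the mean of the two, and average over panels. Compare it with your other cohorts, as there's no accepted cutoff. A low value, with your large Fst, points towards inadequate donors. A high one makes old admixture worth pursuing, since 60:40 excludes a tiny minor contribution.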